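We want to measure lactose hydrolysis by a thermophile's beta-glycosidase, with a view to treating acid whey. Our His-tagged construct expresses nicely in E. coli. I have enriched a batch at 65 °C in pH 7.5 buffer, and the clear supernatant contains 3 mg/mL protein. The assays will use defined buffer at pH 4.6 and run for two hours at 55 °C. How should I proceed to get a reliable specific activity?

Establish first how much enzyme stays dissolved at pH 4.6. Material that remains clear through neutral heating can still mostly come out of solution in acid. You would then divide the rate by protein that is no longer dissolved and underestimate specific activity. Support for this concern comes from one unrelated enzyme, so let a pilot decide.

1. Clarify some unheated lysate, capture the enzyme on nickel or cobalt resin, and wash with neutral buffer.
2. Elute at pH 7.4 with about 240 mM imidazole, then desalt into weak neutral buffer. Eluting in acid risks poorer recovery.
3. Dilute this stock and your heated stock separately into assay buffer at the working enzyme concentration. Confirm that both mixtures reach pH 4.6.
4. After two hours at 55 °C, centrifuge them and load equivalent shares of supernatant and pellet on SDS-PAGE. Check lactose hydrolysis in parallel.

Your heated batch is usable if it stays soluble and active, provided you account for its purity. If only the unheated enzyme passes, use that, lowering its pH only as you set up each assay.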